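An immunologist might expect a small abdominal dose of clodronate liposomes to kill only nearby macrophages. In fact, it travels through lymph and blood and eliminates most of the mouse's liver macrophages too, confusing any attribution to local cells.

Similarly, catalase is trusted to strip only peroxide activity from honey, but can also relieve bacterial inhibition by another ingredient, methylglyoxal, inflating peroxide's apparent importance. Each treatment reaches further than the conclusion drawn from it admits.

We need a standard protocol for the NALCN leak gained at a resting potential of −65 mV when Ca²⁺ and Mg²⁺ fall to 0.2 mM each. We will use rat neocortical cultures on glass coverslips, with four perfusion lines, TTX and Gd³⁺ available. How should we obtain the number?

Isolating anything by blockade risks counting the blocker's other casualties. Here Gd³⁺ is the treatment, and the equivalent of liver cells or methylglyoxal is probably a voltage-dependent outward current recruited by low divalents. Being opposite in sign, it hides NALCN near rest instead of inflating it, so measure at a voltage that minimises it.

1. In 1 µM TTX, step from −100 to −50 mV in normal and low divalents.
2. Repeat in 10 µM Gd³⁺, and subtract this low-minus-normal difference from the first.
3. Check that current divided by driving force plateaus near −100 mV, taking reversal as 0 mV.
4. Multiply the −100 mV value by 0.65.
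5. Label it "rough estimate, not an upper bound". Scaling assumes ohmic NALCN, and reads low if hyperpolarization reduces conductance, as can happen in cell lines.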